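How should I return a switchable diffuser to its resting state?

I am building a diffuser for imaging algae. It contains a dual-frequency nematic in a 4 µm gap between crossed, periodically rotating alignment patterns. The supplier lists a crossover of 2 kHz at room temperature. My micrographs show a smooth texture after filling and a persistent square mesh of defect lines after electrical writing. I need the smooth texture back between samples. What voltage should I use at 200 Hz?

Best answer: Change the frequency program before choosing a voltage. At 200 Hz the bulk director stands upright, but an energy barrier separates the mesh from the smooth texture. Enough structure can survive for the mesh to reappear in patches at switch-off, and extra volts are no dependable cure.

Start at about 8 Vrms and 6 kHz, then sweep down to 1 kHz at constant amplitude, allowing tens of seconds. Near the crossover, strong director fluctuations break up the lines. If some survive, go more slowly or raise the amplitude a little. Stay at 1 kHz until the cell is mostly vertical and free of lines, then switch off.

Check the crossover with your lamp on, because warming raises it and the sweep must still pass through it.

This approach rests on qualitative microscopy, so test several cycles in your diffuser. Inspect it after relaxation at zero field, with and without polarizers. A few domain boundaries are acceptable, but any periodic mesh means the reset failed.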